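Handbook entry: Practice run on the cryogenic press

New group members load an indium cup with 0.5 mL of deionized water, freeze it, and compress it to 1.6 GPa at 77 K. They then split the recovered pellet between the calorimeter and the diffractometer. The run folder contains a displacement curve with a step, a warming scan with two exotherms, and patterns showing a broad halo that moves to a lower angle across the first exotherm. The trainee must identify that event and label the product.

1. Read the sample composition, because it decides how much evidence is needed. In a glass dominated by salt or glycerol, simple relaxation can mimic a polyamorphic change, so the glass transitions before and after the exotherm must be compared. This cup held only water, and the standard assignment applies without that extra work.

2. Confirm that the recovered pellet shows a halo without strong ice reflections. This establishes that the compression step produced high-density amorphous ice.

3. Assign the first exotherm to the polyamorphic transition, and label its product low-density amorphous ice. The halo near 24° (2θ, Cu Kα) identifies the expanded amorphous form.

4. Assign the second exotherm to crystallization, and integrate the peaks separately so that their heats are not confused.

5. Log the heating rate and pressure history, since both move the onset. Results vary among laboratories and may not carry over to every preparation, so check yours against earlier water runs made the same way before signing off.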